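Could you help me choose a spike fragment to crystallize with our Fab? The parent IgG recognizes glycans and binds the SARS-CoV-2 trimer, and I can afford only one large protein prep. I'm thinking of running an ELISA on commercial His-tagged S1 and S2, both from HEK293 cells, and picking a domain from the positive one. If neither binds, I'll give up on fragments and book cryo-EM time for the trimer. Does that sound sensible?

Put the individual domains in that first ELISA, whatever you expect from the subunits. A glycan-reactive antibody can bind the N-terminal domain (NTD) and trimer yet fail on S1, even with both fragments made in HEK293 cells. Your plan would then abandon a promising fragment. I can't say how general this is, as it hangs on one pair of purchased proteins, so let your plate decide.

1. Titrate the IgG on NTD, receptor-binding domain, S1, S2 and trimer at matched molarity.
2. Try direct coating and His-tag capture side by side. If capture restores subunit binding, use it from then on.
3. Include an antibody known to bind both NTD and S1. It shows that they are present, though not that your epitope is exposed.
4. In any positive domain, remove glycan sites one at a time. A site is a candidate if binding falls relative to the unmutated domain while a conformation-sensitive control still binds. Some removals may increase binding.
5. Repeat the knockouts in the trimer. A strongly bound fragment can disagree with the intact antigen, and you could end up solving a contact that matters little on spike.
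6. Test competition with mapped antibodies on the trimer, since knockouts can act indirectly.
7. Check that the Fab itself binds a small batch of the domain.

Why would an antibody miss the larger piece when it binds the smaller one? The cause hasn't been determined. S1 might conceal the epitope or carry different glycans, or the fault might lie in that preparation or its orientation and density on the plate.

You can choose without settling that. Spend the large prep on a domain if the Fab binds it and the trimer knockouts and competition agree, even if S1 stays blank. Otherwise, use the trimer.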